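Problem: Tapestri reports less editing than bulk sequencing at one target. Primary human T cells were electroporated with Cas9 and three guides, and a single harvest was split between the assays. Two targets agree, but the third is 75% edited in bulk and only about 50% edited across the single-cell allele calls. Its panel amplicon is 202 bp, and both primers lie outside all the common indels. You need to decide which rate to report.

Likely cause: Droplet assays can undercount deletions longer than about 40 bp in short amplicons, even with both primer sites intact. The shortened products may yield too few reads to pass typical filters of ten reads and a 20% allele fraction.

Check: In the bulk data, find the edited fraction E and the share L of edited reads with deletions over 40 bp. If those alleles are scored as unedited, the panel should report about E × (1 − L). Here, an L near one third would explain the gap. Subtract the common deletion lengths from 202 bp, and suspect products below roughly 170 bp. Then overlay the two indel-length histograms. A deficit confined to long deletions points to assay bias. The evidence for this effect is limited and its cause is unsettled, so inspect junction reads, per-cell depth and uncalled cells to separate library loss from calling failure.

Action: If the pattern fits, report bulk as the better estimate and flag zygosity at this target as unreliable. Plan further runs on the lower rate until an amplicon has been shown to recover the deletions.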